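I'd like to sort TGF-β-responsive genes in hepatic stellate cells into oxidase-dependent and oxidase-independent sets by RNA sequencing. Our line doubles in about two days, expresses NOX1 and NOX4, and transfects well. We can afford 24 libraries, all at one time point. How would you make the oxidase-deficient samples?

Your sorting treats whatever survives a removal as independent, which fails when a substitute provides the same input. Blocking interferon signalling can appear harmless to blood stem cells in albumin medium, possibly because other cytokines fill in. With a NOX4 knockout alone, NOX1 could fill in, putting dependent genes on your independent list.

Such knockouts can lose the TGF-β-triggered H₂O₂ increase while NOX1 keeps basal output above normal. NOX1 expression looks unchanged, but the shared subunit p22phox rises. Results differ among labs, so run a pilot.

Compare absolute H₂O₂ per mg protein per hour between genotypes, with and without TGF-β, and blot p22phox. Then sequence control and knockout cells with control or NOX1 siRNA, stimulated and unstimulated, in triplicate. Call a gene independent only if it responds where measured peroxide is low.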